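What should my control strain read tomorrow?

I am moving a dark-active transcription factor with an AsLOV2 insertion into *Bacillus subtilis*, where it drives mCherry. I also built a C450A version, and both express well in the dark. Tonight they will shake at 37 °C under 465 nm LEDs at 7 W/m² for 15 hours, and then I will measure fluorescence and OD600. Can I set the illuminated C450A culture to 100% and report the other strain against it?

Best answer: The detail that matters is those 15 hours. C450A removes the cysteine that forms the flavin adduct, which protects against brief handling light. Hours of blue light can still push the domain into a lit-like state, probably through flavin photoreduction, and shaking does not guarantee protection.

Your dose is 7 W/m² × 54,000 s, or about 380 kJ/m². Around 350 kJ/m² delivered overnight is enough to switch such hybrids, so expect your control to read low, perhaps a tenth of its dark value or less. Calling that 100% could make a working photoswitch look dead.

Give each strain its own foil-wrapped twin. Divide fluorescence by OD600, then divide the dark value by the illuminated value to get fold repression. Include the insert-free factor, which should stay high, and a strain without the factor to define background. Measure the liquid temperature too, since a few degrees of LED heating can also inactivate these hybrids.

The evidence comes mainly from one transcription factor in *E. coli*, so test several exposure lengths in your host.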